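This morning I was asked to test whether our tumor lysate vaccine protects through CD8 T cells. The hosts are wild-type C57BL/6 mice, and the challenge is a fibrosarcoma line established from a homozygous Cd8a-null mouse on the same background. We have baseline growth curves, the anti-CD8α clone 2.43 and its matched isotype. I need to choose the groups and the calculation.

Depletion can mislead when the tumor carries the antibody's target, because direct killing may conceal lost immunity. This line came from a Cd8a-null animal and cannot make that target, so ordinary depletion is appropriate.

I'll cross vaccine or control with 2.43 or isotype, begin two days before challenge, and maintain depletion according to blood counts. For each antibody, protection is mean log burden in controls minus that in vaccinated mice. Provided depleted controls grow readily measurable tumors, I'll read the drop in protection under 2.43 as the CD8 contribution.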